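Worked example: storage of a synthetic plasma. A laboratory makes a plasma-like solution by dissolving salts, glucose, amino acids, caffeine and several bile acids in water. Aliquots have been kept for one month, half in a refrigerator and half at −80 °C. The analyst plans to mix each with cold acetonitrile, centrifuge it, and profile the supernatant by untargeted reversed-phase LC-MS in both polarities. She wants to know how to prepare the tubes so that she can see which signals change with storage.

Add the acetonitrile directly, as planned, and treat every tube alike. Mix 50 µL of solution with 200 µL of cold solvent, vortex for 30 seconds, chill for 30 minutes, and spin at 16,000 × g for 15 minutes at 4 °C. Inject the supernatants in random order, with blanks and a pooled control, and compare peak areas between storage conditions.

Real serum or plasma would call for one more step. There, direct precipitation can give weak, variable peaks, probably because hydrophobic metabolites stay attached to carrier proteins and sink with the pellet. Bringing such samples to 1% (v/v) formic acid before adding solvent raises signal in both polarities and improves repeatability, chiefly in positive mode.

The recipe for this solution, however, lists only salts and small molecules. Bile acids would bind to albumin in blood, but here they have no protein to bind to and no protein pellet to follow. Acid would have nothing to release, and it could harm any acid-labile component. The ordinary preparation is the right one.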